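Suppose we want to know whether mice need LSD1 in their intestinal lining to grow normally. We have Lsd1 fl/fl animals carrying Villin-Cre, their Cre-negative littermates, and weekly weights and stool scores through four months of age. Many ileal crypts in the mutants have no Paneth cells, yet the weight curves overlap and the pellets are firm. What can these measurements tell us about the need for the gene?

Begin with the crypt. Its stem cells pass their genotype to their descendants, so a crypt that misses recombination supplies normal epithelium indefinitely. Call the fraction of such crypts e.

Let normal tissue have functional capacity 1 and mutant tissue capacity m. In a simple additive model, the gut's capacity is

C = e + (1 − e)m.

Histology of mutant patches reflects m, whereas weight and stool reflect C. If health requires C to exceed some level T, a mouse can thrive even when m is below T. Normal growth therefore speaks to complete loss only when e approaches zero. Since T is unknown, no safe amount of escape follows, and adding mice cannot remove the bias.

The driver largely sets e. For Lsd1, expect about 0.1 to 0.4 with the constitutive Robine line, Tg(Vil1-cre)20Syr, and outwardly healthy animals. With JAX 021504, expect essentially zero, along with poor weight gain and diarrhea. The procedure follows:

1. Establish which line you have, and obtain JAX 021504 if necessary.
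2. Mate it to fl/fl, then mate Cre-positive fl/+ progeny to fl/fl. Knockouts and Cre-negative fl/fl controls each arise with probability ½ × ½ = ¼.
3. Before breeding the cohort, stain several knockouts for LSD1 in Swiss rolls of duodenum, jejunum, ileum and colon, requiring positive stroma. A deletion PCR band shows only that e is below 1.
4. Estimate e = positive crypts / scored crypts, by segment and animal. Continue if it is near zero, and replace the driver if patches recur.
5. Begin weighing by day 14, because the deficit emerges as pups take solid food.
6. Estimate e again at the end, treating lysozyme-positive crypts as a sign of escape.

The model's compensation is an inference, strain differences may contribute, and findings vary among laboratories. Test it by plotting each mouse's weight gain against its measured e.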